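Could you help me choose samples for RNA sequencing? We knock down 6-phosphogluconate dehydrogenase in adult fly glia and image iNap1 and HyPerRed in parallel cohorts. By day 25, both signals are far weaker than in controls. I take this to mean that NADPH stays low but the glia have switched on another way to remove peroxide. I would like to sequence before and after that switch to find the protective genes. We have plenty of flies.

Establish that the switch exists before paying for libraries. Oxidative stress should lower iNap1 at 405 nm excitation and raise HyPerRed. When both fade, prolonged metabolic disruption may have disabled the sensors. Such loss can exceed normal age-related fading, so your controls do not exclude it.

1. Pilot days 5, 10, 15 and 25 in every genotype. Include sensorless brains for background and, if channels permit, a redox-insensitive reference fluorophore.

2. Challenge each sensor in each group at each age. This is the decisive step. For iNap1, apply 100 µM cumene hydroperoxide and then 40 µM NADPH. For HyPerRed, apply 600 µM peroxide and then 10 mM pyruvate. These are starting conditions from permeabilized larval tissue, so optimize them on young controls.

3. Keep only ages at which all groups are above background and responsive. Record how many brains of each genotype are dark, and label them unmeasurable.

4. Test iNap1 for saturation, since its tight binding (Kd about 2 µM) can conceal depletion. With R as the sensor-to-reference ratio, calculate (Rbaseline − Rmin)/(Rmax − Rmin), taking the minimum after oxidant and the maximum after NADPH. A value near one suggests saturation. Check pH separately.

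5. Fix day-25 siblings, stain for 4-hydroxynonenal, and divide by N-cadherin staining in the same defined region. Increased lipid damage would undermine your case for protection, although it does not measure current peroxide. Unchanged staining would not prove adaptation.

6. If the tissue degenerates, test whether food containing 0.36 mM ascorbate and 0.46 mM α-tocopherol rescues it. Rescue would support an oxidative contribution.

Evidence for this sensor failure is thin, with neither onset nor cause established, so your sensors may pass. If they do, and the decline holds relative to their challenge range, sequence on either side of it. If they fail, choose ages by damage and phenotype, and drop the claim that peroxide fell.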